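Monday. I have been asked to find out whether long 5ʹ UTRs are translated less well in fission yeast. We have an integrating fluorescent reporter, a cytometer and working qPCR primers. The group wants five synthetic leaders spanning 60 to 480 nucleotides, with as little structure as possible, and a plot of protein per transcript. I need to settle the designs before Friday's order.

What else will change as I add length? If I only ask the software to avoid pairing, it may favor cytosine. Short C-rich motifs repress initiation in budding yeast, and a motif's expected count is about length times the product of its base frequencies. My longest leader could carry eight times the dose of my shortest at identical composition, and I would mistake that for distance.

So exclusions come first: no known repressive motifs or upstream start codons, even across junctions. With no list for this species, I will ban adjacent cytosines, an untested precaution. I will also freeze the first 45 nucleotides and the start context and vary only the middle, since different cap ends could recruit ribosomes differently.

Then I can select for low pairing and diverse subsequences, folding the whole mRNA and rechecking each shorter version. I will confirm transcript starts before dividing fluorescence by mRNA.

Neither the motifs nor budding yeast's roughly twofold decline need transfer here. If my curve plunges, flattens or rebounds, I will rewrite the suspect segment at the same length and see whether the feature survives.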